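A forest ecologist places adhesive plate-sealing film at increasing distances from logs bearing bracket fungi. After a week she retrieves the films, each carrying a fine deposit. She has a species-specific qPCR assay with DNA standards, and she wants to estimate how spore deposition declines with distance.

Suppose the spores on one piece would yield N target copies if pipetted straight into an extraction. Starting from film instead yields R × N, where R is relative recovery. With elution volume V and template volume v, a reaction receives R × N × v/V copies.

The standard curve is Cq = m × log10(copies) + b, so:

N = 10^((Cq − b)/m) × V/(v × R).

Everything therefore depends on R, which DNA standards cannot reveal. Extracting the dried residue of an acetone or ethanol soak can push R to effectively zero, and no calculation repairs that. Beating the film itself keeps R near one, provided the adhesive holds together, as that of Microseal 'B' does.

She should therefore curl a 3 × 1 cm piece, edges just touching, into a PowerSoil Pro tube containing 800 µL of lysis buffer. Before purification, it gets two sets of three 45-second cycles at 4.5 m/s, with 15-second breaks and ice after each set.

Support for R ≈ 1 is limited, so she should measure it by dividing copies from spores dried onto film by copies from an equal aliquot without film.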